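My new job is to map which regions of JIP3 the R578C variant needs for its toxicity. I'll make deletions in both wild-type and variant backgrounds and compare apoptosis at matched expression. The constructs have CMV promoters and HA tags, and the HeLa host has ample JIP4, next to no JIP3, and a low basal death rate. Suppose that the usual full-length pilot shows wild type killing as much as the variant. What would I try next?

The host was picked for what it lacks, but it retains a protein with much the same function. In that arrangement I am topping up an existing activity, and an ordinary protein may become poisonous simply by taking the total too high. Two constructs could then give the same reading for different reasons.

That is probably what JIP4 does to wild-type JIP3, although R578C also binds JIP4 less, so altered pairing could contribute. Either way, I'd underestimate the mutation's effect. If I pressed on, I might map the regions needed for overexpression toxicity and attribute them to the disease.

Using less plasmid is tempting, but I don't know that it would separate the two. Removing JIP4 does separate them in HeLa, on limited evidence, so I'll start there, and may as well include it in the first pilot.

That means six conditions: vector, wild type and R578C, each with control or JIP4 siRNA. The siRNA goes in first, at 7.5 nM, and the plasmids follow after 24 hours. I'll check JIP4 and HA by blot at harvest, and use each siRNA's own vector wells as its baseline. If both constructs still kill, I'll revisit the knockdown and titrate expression. I'll begin the deletions in JIP4-depleted cells once toxicity there belongs to R578C alone.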